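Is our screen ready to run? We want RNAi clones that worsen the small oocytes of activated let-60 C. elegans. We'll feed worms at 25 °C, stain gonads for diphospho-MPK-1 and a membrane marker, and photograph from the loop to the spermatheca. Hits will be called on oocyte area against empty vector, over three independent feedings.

Seeing that antibody, I checked whether an intermediate signal was standing in for an outcome, since later requirements can fail unseen. Pseudomonas colonies that clear milk agar, for instance, can pass as cooperators while lacking a second enzyme needed to live on protein.

In worms, losing rskn-1 adds diphospho-MPK-1 in the loop, yet suppresses activated Ras and enhances weak mpk-1. Ras-driven small oocytes are linked instead to activation in early pachytene, so picking bright loops could give you a suppressor.

But that mistake requires the stain to choose the hits. Yours are chosen by oocyte area, the very outcome you care about. Run the three feedings as planned.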